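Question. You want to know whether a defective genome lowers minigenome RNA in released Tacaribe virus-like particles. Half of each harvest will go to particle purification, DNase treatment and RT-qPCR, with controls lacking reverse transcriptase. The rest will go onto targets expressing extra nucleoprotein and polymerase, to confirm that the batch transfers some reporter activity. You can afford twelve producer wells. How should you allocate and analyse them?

Model answer. Leftover plasmid is the obvious worry, but the DNase step and its controls already cover that.

A subtler concern is the amplified readout, since an output that needs little input can conceal a large loss. Cold detergent, for instance, leaves proteins in membrane rafts whether they are held weakly or firmly. Likewise, extra nucleoprotein and polymerase largely hide Tacaribe interference, probably by easing competition, so measuring carryover calls for untransfected targets.

To mislead us, however, those cells must supply the number being compared. Here it comes from particles that never meet a target cell. Masking may well occur in the plate, but it cannot change their RNA content.

Keep the boosted targets as the batch check. Run three independent experiments, each with two producer wells per condition. Average the duplicates, calculate each experiment's ratio of minigenome RNA with and without the defective genome, and report the geometric mean with its confidence interval.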